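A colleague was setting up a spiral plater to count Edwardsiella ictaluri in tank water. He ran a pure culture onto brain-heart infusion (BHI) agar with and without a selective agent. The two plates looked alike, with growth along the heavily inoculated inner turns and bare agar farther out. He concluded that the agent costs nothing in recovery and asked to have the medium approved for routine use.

Approval should wait, because the reference plate may have failed too. E. ictaluri can grow on ordinary BHI in crowded patches without forming isolated colonies, possibly because of peroxide, and a spiral count depends on isolated colonies. He should remake both media with 100 U/mL bovine liver catalase, added filter-sterilized after cooling to 45–50 °C. Recovery is then the selective count divided by the nonselective count. Support for this comes from a single strain, so he should run a plain plate alongside, and keep catalase in all counting plates unless it makes no difference.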